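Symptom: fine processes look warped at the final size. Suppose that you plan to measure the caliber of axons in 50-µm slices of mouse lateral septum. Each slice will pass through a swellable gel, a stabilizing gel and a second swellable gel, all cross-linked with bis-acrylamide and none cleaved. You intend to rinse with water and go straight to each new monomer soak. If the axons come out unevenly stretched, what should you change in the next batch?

Add a quench before the second casting and another before the third. In mouse brain, treating each of these gels with ammonium persulfate (APS) and TEMED improves the fidelity of expansion. That finding comes from practical experience and has not been put into numbers by a comparison.

Rinsing falls short because a set gel is still reactive. Some bis-acrylamide molecules join the network through only one vinyl group, and the other stays tethered, ready to enter the next polymerization. The quench may help by consuming these groups so that the networks do not restrain each other, or the warm persulfate and extra washes may loosen the gel or residual tissue.

Allow about 3.5 hours per treatment, and use these amounts as starting values.

1. Denature the slice in its first gel, and expand it about fourfold in water.
2. Immerse it in 0.2% APS and 0.2% TEMED in ultrapure water, with no monomer. Agitate gently for 2.5 hours at 37 °C.
3. Wash in water for 30 minutes at 37 °C, and then again at room temperature.
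4. Cast the stabilizing gel and wash it.
5. Repeat steps 2 and 3.
6. Cast the final swellable gel and expand it in water. Expect roughly 15-fold enlargement overall.

If a monomer soak sets early, check whether you used its well for quenching. Carried-over initiator is a likely cause, and a fresh well is the first thing to try.

Should the axons still disappoint, split several first gels. Give one piece of each the quench at both stages and the other equally warm water, and score distortion and continuity blind after final expansion. Better treated pieces mean that the step stays, while a tie makes it optional for your recipe.

For the next septum batch, schedule both quenches with their washes and treat every slice.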